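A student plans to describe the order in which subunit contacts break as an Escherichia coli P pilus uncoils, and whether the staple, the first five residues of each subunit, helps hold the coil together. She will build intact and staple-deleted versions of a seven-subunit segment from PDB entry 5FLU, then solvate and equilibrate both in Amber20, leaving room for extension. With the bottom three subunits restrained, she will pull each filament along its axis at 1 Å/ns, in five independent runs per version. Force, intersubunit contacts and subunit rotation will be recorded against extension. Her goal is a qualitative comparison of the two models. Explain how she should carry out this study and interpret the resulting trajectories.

I picture myself as the seven-subunit filament, about two turns of a coil. During equilibration my exposed ends relax, and if my staples have been cut, their neighbours adjust. Am I still a coil when pulling starts? Very probably, because deleting five residues leaves the donor strand that links my subunits in its groove, and my main stacking interfaces remain. Stable rise, twist and contacts would confirm this.

Then my base is held and my top moves 100 Å every 100 ns. That is far faster than I would be stretched on a bacterium, so I have little time to escape contacts thermally, and my forces will be inflated. This would spoil the comparison if my domains unfolded or my donor strands pulled out before I uncoiled. However, those strands are buried in hydrogen-bonded sheets, while my layers are held much more weakly, so I expect the layers to part first.

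My shortness matters too. My top subunits lack neighbours above, and my bottom three cannot rotate freely. That biases where opening starts, but both versions share the bias, and I still have several native stacking contacts to break.

So the study should work as planned. She should use identical restraints, springs and pulling groups, pull on the top subunit's folded core, and keep the extended filament clear of its periodic images. She should track stacking contacts between subunits n and n+3, staple contacts and adjacent-subunit contacts separately, aligning their loss with force drops and rotation while checking that the folds survive. I expect stepwise opening from the pulled end, with the donor-strand links intact. Consistently earlier opening or lower force peaks without the staple would support a stabilising role, while overlapping runs would mean no effect was resolved. The recurring rupture order describes these models under fast pulling, and the forces should be read comparatively.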